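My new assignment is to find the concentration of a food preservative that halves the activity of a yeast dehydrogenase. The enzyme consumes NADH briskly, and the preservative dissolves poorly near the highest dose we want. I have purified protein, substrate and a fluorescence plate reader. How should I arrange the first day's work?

Most people would run the whole titration and subtract enzyme-free slopes. That fails for AKR1C3 reducing etiocholanolone with indomethacin as inhibitor, where some blanks lose NADPH fluorescence faster than reactions and no half-inhibition value results. Whether my yeast assay shares the problem is an open question, but poor solubility is reason to look, even with a fast enzyme.

I will put replicates with and without enzyme on one plate, at zero, middle and top doses and my planned substrate concentration. Equally bright blanks, with little drift or scatter relative to the uninhibited rate, mean I keep fluorescence. For steady dimming alone, I will try calibrating NADH at every dose. If drift overwhelms the reaction, I will measure product.

My benchmate asks, "How much can you trust that calibration, and what if it doesn't work?"

It is an unproven fix that addresses brightness only, and it cannot repair a negative rate. I will verify a few wells by measuring separated product, and move the whole titration to that readout if they disagree.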